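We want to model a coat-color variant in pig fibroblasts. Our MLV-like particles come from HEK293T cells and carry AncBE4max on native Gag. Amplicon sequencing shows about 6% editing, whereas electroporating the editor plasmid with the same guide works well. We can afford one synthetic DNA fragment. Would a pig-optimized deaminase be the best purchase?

Spend it on human-optimized Gag for the fusion. Your human producers translate Gag and editor together, so viral Gag codons can limit delivery of an otherwise well-expressed editor. The pig cells receive finished protein.

Keep Gag's amino acids, the remaining fusion and the helper unchanged. Make original and recoded particles together, measure Cas9 relative to p30 by ELISA, and compare editing at matched doses across several sites. Cargo may about double, but the benefit in pig cells is untested. If both readouts improve, supply was holding you back.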